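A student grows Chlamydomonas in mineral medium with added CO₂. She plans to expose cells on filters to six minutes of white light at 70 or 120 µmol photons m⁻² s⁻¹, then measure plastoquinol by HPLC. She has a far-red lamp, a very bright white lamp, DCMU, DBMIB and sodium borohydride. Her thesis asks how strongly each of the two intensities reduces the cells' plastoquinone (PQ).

**Question 1. Which samples does she need, and which number should she report first?**

She should collect 10–15 million cells per glass-fiber filter, illuminate them there, and grind them in dry-ice-cold ethyl acetate with the light still on.

Her oxidized reference needs ten minutes of light above 700 nm at 50 µmol m⁻² s⁻¹, checked with 20 µM DCMU. Her reduced reference needs 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, checked with 5 µM DBMIB added one minute beforehand.

She then splits every extract and treats one aliquot with 5 mM NaBH₄. The untreated plastoquinol signal divided by the treated signal is F, the reduced fraction of total PQ. She reports F first, alongside the reference values F_ox and F_red and the spectrum, intensity and duration of illumination.

**Question 2. If DBMIB confirms the reduced reference, must a higher sample be faulty?**

No. Thirty seconds saturates only the rapidly accessible pool, leaving roughly half of total PQ reduced. Minutes of moderate light can bring that to roughly two-thirds, probably because plastoquinol exchanges with stored PQ. DBMIB agreement sets no limit on a six-minute treatment.

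She can calculate 100 × (F − F_ox)/(F_red − F_ox), but only as an index that may exceed 100%. Capping it could make her two intensities look identical. Even lower values may include exchange, so they are not literal thylakoid percentages.

**Question 3. How should she check a high value?**

She should keep durations equal and propagate reference uncertainty, because a denominator near 0.3 roughly triples errors. Two hours of aerated darkness should give a value near F_ox, and two hours of anoxic darkness should approach F_red. Since exchange has not been observed directly, she should follow F and total PQ per cell over time to test for recruitment or synthesis. Fluorescence qL is an unsuitable check because it can stay near one despite strong PQ reduction.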